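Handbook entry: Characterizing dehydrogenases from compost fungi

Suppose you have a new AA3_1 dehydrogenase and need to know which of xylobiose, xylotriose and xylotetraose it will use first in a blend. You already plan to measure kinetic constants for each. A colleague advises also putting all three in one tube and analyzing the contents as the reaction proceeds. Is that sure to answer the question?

Yes, for the blend and conditions you test, provided you resolve each compound, sample before completion and exclude hydrolysis. Without that tube you can badly misjudge the preference. TmXdhA oxidizes xylotriose and xylotetraose severalfold faster than xylobiose in a blend, although its constants predict less than twofold. It is the only enzyme for which the effect is established, and nobody knows the cause, but direct measurement needs no explanation to work.

1. Run the equimolar blend and each sugar separately, in triplicate, under your intended conditions. The comparison shows what changes on mixing. A working starting point is 250 µL of 10 mM ammonium acetate, pH 5.5, with 5 mM of each sugar and 0.2 mM benzoquinone, at 30 °C and 400 rpm.

2. Supply 1.25 mU dehydrogenase and 3.75 mU laccase for each sugar present. This keeps enzyme proportional to total sugar, while laccase recycles the electron acceptor.

3. Withdraw samples at 1, 3, 7 and 24 hours, and compare those still partly converted. Once everything is oxidized, the order is lost.

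4. Measure all sugars and acids by calibrated hydrophilic interaction chromatography with evaporative light scattering detection. The quicker mass spectrometry peak ratios exaggerate conversion.

5. Include a tube lacking dehydrogenase, and inspect the xylotetraose-only reaction for shorter chains. Background loss or cleavage could otherwise pass for preference.

6. Before trusting the constants, stop an equimolar xylobiose and xylotetraose reaction near half conversion. Calculate ln(1−f_long)/ln(1−f_short), where f is the fraction converted. This gives a selectivity directly comparable with the kcat/KM ratio.

7. Act on that comparison. If the values match with narrow errors, use the constants for this pair under these conditions. If they differ beyond both errors and hydrolysis is absent, base your plans on the blend's time courses.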